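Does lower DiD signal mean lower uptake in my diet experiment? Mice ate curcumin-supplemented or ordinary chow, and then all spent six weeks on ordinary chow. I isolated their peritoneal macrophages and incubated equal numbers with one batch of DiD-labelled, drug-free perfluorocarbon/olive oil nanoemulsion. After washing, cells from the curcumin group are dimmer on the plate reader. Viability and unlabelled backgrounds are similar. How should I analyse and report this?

Blaming curcumin for dimming the dye would wrongly dismiss your result. That concern applies when curcumin and DiD are packed into the same droplets, where fluorescence can fall despite well-separated spectra. Your cells all received one drug-free emulsion, weeks after curcumin feeding ended, so both groups got an equally bright label.

Go ahead normally. Subtract the unlabelled-cell background, divide by cell number and compare groups with each mouse as one replicate. Report a reliable decrease as reduced droplet uptake, including any surface binding. You need no replacement dye or brightness correction.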